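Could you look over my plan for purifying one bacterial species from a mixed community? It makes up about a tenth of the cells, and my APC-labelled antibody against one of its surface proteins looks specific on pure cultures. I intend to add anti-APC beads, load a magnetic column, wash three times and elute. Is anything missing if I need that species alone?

Add a digestion between bead binding and loading. Even a perfectly specific antibody pulls down bacteria clinging to your target, and rinsing the column is unlikely to dislodge them. Wash the bead-bound cells free of serum, a trypsin inhibitor, and resuspend them in about 500 µL of 0.25% trypsin-EDTA. Allow 15 minutes at 37 °C, then load. This can break the attachments without sacrificing the APC signal or retention. Your antigen's tolerance is unknown, so run an untreated aliquot alongside and digest more briefly if yield suffers. Verify the eluate's composition with culture and sequencing.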